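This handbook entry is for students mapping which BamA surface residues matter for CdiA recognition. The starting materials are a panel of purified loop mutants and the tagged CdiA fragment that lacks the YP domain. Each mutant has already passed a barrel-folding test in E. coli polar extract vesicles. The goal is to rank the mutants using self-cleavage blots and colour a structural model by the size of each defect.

1. Reconstitute the whole panel afresh in DMPC (14:0 PC). Extract permits barrel folding but not CdiA cleavage, so every mutant would look dead. Only saturated C10–C14 PCs are known to work, and DMPC works best.
2. Run wild-type and empty vesicles first, for four hours at 25 °C. Expect roughly three quarters cleaved against a tenth, so the background leaves ample room for ranking.
3. Score each mutant's cleaved fraction as (mutant − empty)/(wild type − empty). This places it on the receptor-dependent range before you colour the model.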